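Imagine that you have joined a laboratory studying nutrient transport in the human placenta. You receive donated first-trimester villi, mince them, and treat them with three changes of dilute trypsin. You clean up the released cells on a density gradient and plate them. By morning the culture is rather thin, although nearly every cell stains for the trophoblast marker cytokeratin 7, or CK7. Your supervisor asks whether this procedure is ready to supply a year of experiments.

A culture like this arises from a choice about time: it holds only what came loose before you stopped digesting. We usually stop early for fear of stroma. Yet in early rhesus villi, mild trypsin can release most of the useful trophoblasts after round three. Expect late cultures there to be around nine-tenths pure or better, while early ones may be under half. Your best cells might therefore still be in the tissue you threw away.

The rhesus evidence comes from a single laboratory, and human tissue needs its own pilot. Here is how you run it.

First, put washed, minced villi at 37 °C. Give them ten still minutes in 0.1% trypsin, followed by ten still minutes in 0.2%. Then give them six half-hour rounds in 0.2% with agitation. After each round, let the pieces settle, draw off the liquid and bring it to 10% serum. Keep all eight harvests apart.

Next, pellet and resuspend each harvest, and pass it through gauze and nylon mesh. Spin it for twenty minutes on a 30%/65% Percoll step gradient and wash the interface cells. Plate some on collagen and freeze some in 10% DMSO.

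A day later, stain for CK7, vimentin and nuclei together, and count 100–200 cells per field. Subtract the double-positive cells from the CK7-positive cells, divide by all nuclei, and multiply by 100. You want at least 90%. Why subtract? In rhesus, the main early impurity is an unidentified cell carrying both markers, and your single stain would have passed it.

Finally, combine the rounds that do well on purity, yield, attachment and recovery from freezing. Note their cumulative digestion time, because stronger enzyme may bring them forward. End future digestions where yield drops or vimentin-only cells really begin to climb.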